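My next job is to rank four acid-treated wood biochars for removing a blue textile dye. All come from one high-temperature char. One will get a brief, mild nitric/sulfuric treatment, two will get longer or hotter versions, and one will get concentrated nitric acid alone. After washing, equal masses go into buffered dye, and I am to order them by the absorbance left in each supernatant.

Absorbance at a fixed wavelength tracks concentration only while the dye keeps its spectrum and any background is removed. Harshly oxidized chars can break both conditions despite washing. They can turn the liquid brown, which hides uptake, and red-shift some dyes, which exaggerates it. The shift worries me most because it survives blank subtraction. My apparent winner could simply be the char that moves the band furthest.

For each char, then, I need to do the following.

1. I will shake it in buffer without dye, at the assay dose and duration, then centrifuge and confirm the pH.
2. I will add a known dye concentration to part of that liquid and save the remainder as its blank.
3. I will scan this mixture and the real supernatant, subtract the blank, and overlay both on dye in buffer.

A char qualifies when every measurable band agrees in position and shape and the added dye gives the right concentration. Its removal is then 100 × (initial − corrected final concentration)/initial. I will rank the qualifying chars and leave the others without a percentage or a place.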